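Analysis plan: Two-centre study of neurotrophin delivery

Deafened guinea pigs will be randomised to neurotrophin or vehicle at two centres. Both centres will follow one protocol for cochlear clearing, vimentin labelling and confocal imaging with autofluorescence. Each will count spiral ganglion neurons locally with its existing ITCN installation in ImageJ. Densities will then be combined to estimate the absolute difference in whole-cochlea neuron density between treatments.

Before pooling, each centre will declare its ITCN source and threshold. The ImageJ website's version reportedly has no adjustable threshold, uses 0.0 and exceeds manual counts by roughly 60%, so a shared imaging protocol cannot guarantee comparable densities. Both centres will therefore use the UC Santa Barbara version at 0.1. Only whole-cochlea means obtained at 0.0 that cannot be regenerated will be multiplied by 0.63. Because that value is provisional, each centre's own manual-to-automated ratio, from blind counts of identical areas across all turns, will supersede it when available.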